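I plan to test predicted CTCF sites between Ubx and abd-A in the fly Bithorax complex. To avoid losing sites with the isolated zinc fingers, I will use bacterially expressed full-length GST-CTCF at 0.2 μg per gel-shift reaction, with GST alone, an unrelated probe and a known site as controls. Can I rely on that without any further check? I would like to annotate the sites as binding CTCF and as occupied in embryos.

Yes, for binding in vitro. Bacteria produce active full-length CTCF, your starting amount is appropriate, and you have chosen the right construct. It picks up Bithorax sites that an equal mass of the GST-fused 11 fingers misses. There is no need to run the fingers alongside it.

On each gel, confirm that the known site shifts and both negative controls are clear. You can then annotate every shifted candidate as bound in vitro and every other as unbound under the conditions used. Should anyone have excluded a probe using only the fingers, add it back, as that result did not decide the matter.

The embryo annotation does take another experiment. Although shifts and chromatin immunoprecipitation (ChIP) usually agree in this complex, some sites that bind on a gel show weak or absent enrichment from cells. Design primers for each binder and perform CTCF ChIP on embryos of the stage you care about.

Run the screen as you have designed it, and add "occupied in embryos" to the sites that ChIP confirms.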